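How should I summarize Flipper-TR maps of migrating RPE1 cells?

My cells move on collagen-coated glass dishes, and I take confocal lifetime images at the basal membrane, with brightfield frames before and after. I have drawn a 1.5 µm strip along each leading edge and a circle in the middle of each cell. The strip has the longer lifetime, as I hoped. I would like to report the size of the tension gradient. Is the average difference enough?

Best answer: No, because your strip would probably read high even if the cell were going nowhere. The outermost 1–2 µm is also elevated at retracting edges and after actin arrest. The likely cause is that the section there catches unattached membrane, whose lifetime is about 0.25 ns longer than that of membrane stuck to glass. With a real gradient of around 0.2 ns, the error can match the signal.

What protrusion produces is a nearly straight decline over 10 µm or more, so measure that. Use your brightfield frames to mark advancing and retracting sectors, then plot lifetime against distance d from the nearest edge in 0.5 µm bins. See where the pooled retracting curve becomes flat, and remove that much from the front too. Start with 2–3 µm.

For each cell, fit τ = a − G·d out to about 10–12 µm and report G, typically 0.01–0.02 ns/µm in persistent movers. These distances are rules of thumb, so verify that the rear slope is near zero and that starting 1 µm deeper hardly alters G.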